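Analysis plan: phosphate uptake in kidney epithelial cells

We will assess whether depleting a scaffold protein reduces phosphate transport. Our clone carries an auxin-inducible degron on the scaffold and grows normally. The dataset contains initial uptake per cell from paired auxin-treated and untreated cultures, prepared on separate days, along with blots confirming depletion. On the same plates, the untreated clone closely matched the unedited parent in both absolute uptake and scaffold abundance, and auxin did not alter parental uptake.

We will divide treated by untreated uptake within each pair, average the log ratios, and back-transform the mean and its 95% confidence limits. This would understate the scaffold's contribution if the degron impaired transport before auxin was added, because a loss common to both cultures cancels. Our untreated clone transports at the parental rate, so the ratio can be read directly as the fraction of normal activity remaining. A value clearly below one will indicate a contribution, while a tight interval around one will indicate that transport tolerates this much depletion.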